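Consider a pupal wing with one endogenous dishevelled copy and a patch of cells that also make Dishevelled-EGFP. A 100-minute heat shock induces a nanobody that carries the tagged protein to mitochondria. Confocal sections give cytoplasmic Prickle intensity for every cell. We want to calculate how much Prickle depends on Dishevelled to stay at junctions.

Measure immediately after induction, against cells shown to be at baseline. The reason follows from the signal's parts.

Write cytoplasmic intensity approximately as C(x,t) = B + A·f(x)·g(t). Here B is baseline, A is the initial release, f is its relative strength at position x, and g is the fraction remaining at time t. Inside the patch f = 1, so subtracting a reference at position r gives:

D = A·[1 − f(r)]·g(t).

Thus D equals A only when g = 1 and f(r) = 0.

Prickle can regain membranes within an hour, driving g toward zero. Hence you fix at once, then hourly.

Complexes span junctions, and disruption can pass distally into untargeted cells. A neighbor with half the release halves D. Hence you sample equal, membrane-free circles outward in both directions, average within wings, and place r on the flat tail.

Genetics cannot supply A. Trapping can act dominantly over untagged protein, while null tissue largely retains junctional Prickle. Dominance is established only with one endogenous copy, so remeasure A at other doses.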